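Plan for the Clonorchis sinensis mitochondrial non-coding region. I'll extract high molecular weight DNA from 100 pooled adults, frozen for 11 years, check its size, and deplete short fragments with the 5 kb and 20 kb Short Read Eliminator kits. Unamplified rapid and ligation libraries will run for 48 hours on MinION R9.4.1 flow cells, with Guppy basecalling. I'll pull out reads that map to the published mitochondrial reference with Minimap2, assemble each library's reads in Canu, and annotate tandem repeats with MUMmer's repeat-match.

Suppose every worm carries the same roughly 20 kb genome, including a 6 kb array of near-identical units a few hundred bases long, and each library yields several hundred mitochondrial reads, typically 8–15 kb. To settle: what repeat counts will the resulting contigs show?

Let's draw a 20 kb circle and shade 6 kb of it. Near-identical units can make an assembler collapse or expand an array, so we need reads that cross the whole thing with unique sequence on both sides. Allowing 500 bases for each anchor, we need to cover 7 kb. With random breakpoints, an 8 kb read does that about 5% of the time, an 11 kb read 20%, and a 15 kb read 40%. Several hundred reads therefore give us roughly 50 to 100 spanning reads per library. They all describe the same array, and nanopore errors are very unlikely to add or remove whole units consistently, so Canu has ample evidence for the length.

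Could we lose those reads along the way? Old DNA and size selection could reduce recovery of a 20 kb molecule, but our stated yield and lengths already account for that. The published reference may lack most of the array, but spanning reads will still map by their flanks. We just need to pass whole reads to Canu.

Then we have the counting itself. Canu often runs past the start of a circular genome, leaving duplicated ends that could contain a second copy of some or all of the array. Also, repeat-match reports exact matches, which small differences and residual errors will break up. Neither changes the array between its flanks, so we trim the terminal overlap and count units across that interval.

We should expect the rapid and ligation contigs to show the same, true repeat count, or at worst differ by a boundary unit. That count is 6 kb divided by the unit length, so about 20 copies for a 300-base unit or 15 for a 400-base unit, in a circularized genome of about 20 kb. The individual spanning reads should cluster at that same count.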